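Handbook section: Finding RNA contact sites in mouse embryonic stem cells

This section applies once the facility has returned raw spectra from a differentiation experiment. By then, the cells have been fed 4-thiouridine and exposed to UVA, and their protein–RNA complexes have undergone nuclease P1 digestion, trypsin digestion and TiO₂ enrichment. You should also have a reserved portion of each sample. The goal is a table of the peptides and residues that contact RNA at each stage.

1. Always search both +306.0253 Da (C9H11N2O8P) and +385.9916 Da (C9H12N2O11P2). The first is 4-thio-UMP minus H₂S, as predicted from the 5′-monophosphates left by P1. The second has one more HPO₃ and can outnumber every other adduct. This step matters most, because omitting that mass gives no warning and dinucleotide searches do not compensate.

2. Explore further masses on a few files. Try +611.0666, +612.0506, +635.0778 and +651.0727 Da, which extend the monophosphate by C, U, A and G respectively. Try increments of +79.9663 Da for HPO₃ and +33.9877 Da for retained H₂S too. Retain only well-supported extras, because a bloated list increases false matches.

3. Define adducts as cleavable, because they break during fragmentation. Compare remnant sets containing the intact adduct, phosphate-loss products, the base at +94.0167 Da, or nothing. Adopt the set with the most spectrum matches at 1% false discovery rate.

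4. Accept any amino acid as the site and allow two or more missed cleavages. Crosslinks hinder trypsin, and peptides linked at lysine or arginine nearly always contain an uncut site.

5. Exclude protein phosphorylation from the settings, then examine diphosphate spectra for several fragments with phosphate-free serine, threonine and tyrosine. Precursor mass cannot distinguish this adduct from a monophosphate on a phosphopeptide.

6. Treat the reserved portion with lambda phosphatase, which removes protein phosphates and largely spares nucleotides. Count ordinary phosphopeptides separately to confirm that most have gone. Surviving diphosphate matches indicate that the extra phosphate belongs to the nucleotide, whereas their loss suggests phosphopeptides. This validates the class, so step 5 remains necessary for individual sites.

7. Record each adduct's share. The expectation that the diphosphate leads rests on narrow evidence from yeast, and how it forms is unsettled. Recheck after changing the nuclease or enrichment, or introducing a phosphatase that attacks nucleotides. Use a different list for unlabelled RNA irradiated at 254 nm.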